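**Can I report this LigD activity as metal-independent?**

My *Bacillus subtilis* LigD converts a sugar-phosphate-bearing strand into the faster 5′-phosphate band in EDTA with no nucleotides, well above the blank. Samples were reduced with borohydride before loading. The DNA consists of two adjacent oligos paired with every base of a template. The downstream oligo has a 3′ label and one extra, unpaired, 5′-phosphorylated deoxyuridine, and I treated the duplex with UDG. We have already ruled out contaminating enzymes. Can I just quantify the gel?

**Best answer**

The usual assay omits metal and nucleotides, which fails when this LigD is given UDG/APE1-cut DNA, because it must fill the one-nucleotide gap before detectably releasing the deoxyribose phosphate. Your oligos already cover every template base, so there is nothing to fill and the ordinary reading holds.

Go ahead and calculate product/(product + remaining substrate), counting any adenylated or ligated material as product. Correct for spontaneous loss using your matched blank. You can report that release from this substrate needs neither divalent metal nor added nucleotide.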